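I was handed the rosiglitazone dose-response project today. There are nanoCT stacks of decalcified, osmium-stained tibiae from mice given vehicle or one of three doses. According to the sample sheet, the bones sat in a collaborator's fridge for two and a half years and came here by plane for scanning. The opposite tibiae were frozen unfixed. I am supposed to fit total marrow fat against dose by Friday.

I could batch-threshold these tonight, but that assumes the marrow stayed inside. With this history, some proximal walls may have burst. Nobody has established whether storage or flying does it, so I need to look at every bone. Losses at the top dose could give me a false plateau, and using percentages would leave the empty cavity in my denominator. Bright distal ends won't reassure me, since they survive a proximal leak.

I'll hide the doses, bring up the faint cortex and go through the slices before drawing contours. I'll call a rupture only where the wall is split and marrow is absent or spilling out. A thin vascular canal or weak staining alone won't count.

Then I'll tally ruptures per dose and compare damaged with intact bones of the same dose and sex. I expect proximal and total deficits with matching distal values. Only intact bones go into my curve, and I'll plot the others separately. Any dose without intact bones gets a lower bound. Adipoq and Fabp4 qPCR on the frozen tibiae could provide a rough independent check.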